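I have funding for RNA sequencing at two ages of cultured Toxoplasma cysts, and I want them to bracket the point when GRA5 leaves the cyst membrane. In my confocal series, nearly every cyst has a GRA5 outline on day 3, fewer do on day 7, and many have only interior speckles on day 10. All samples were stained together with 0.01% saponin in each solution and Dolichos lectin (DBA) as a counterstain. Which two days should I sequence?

Choosing days 7 and 10 now could spend your budget on a departure that happened during staining. Maturing cysts become more vulnerable to saponin, so constant exposure can erase GRA5 outlines and mimic relocation.

Repeat the series before ordering libraries. Fix three coverslips per age for 10 minutes in 4% paraformaldehyde, then quench with 0.1 M glycine. The decisive one receives 0.01% saponin once, for 10 minutes, and no detergent in any later solution. The others receive either 0.01% saponin or 0.2% Triton X-100 from a 30-minute block onward. They show extraction and reveal the young walls, which DBA misses through day 3 after a pulse.

Locate cysts in brightfield, confirm a bradyzoite marker, and calculate the outlined fraction in each condition. If pulsed day-10 cysts keep their outlines, you have no evidence of a departure to bracket. Speckles cannot rescue the idea, since they may reflect displacement or improved access. Only if outlines also decline after the pulse should you sequence on either side of that decline.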